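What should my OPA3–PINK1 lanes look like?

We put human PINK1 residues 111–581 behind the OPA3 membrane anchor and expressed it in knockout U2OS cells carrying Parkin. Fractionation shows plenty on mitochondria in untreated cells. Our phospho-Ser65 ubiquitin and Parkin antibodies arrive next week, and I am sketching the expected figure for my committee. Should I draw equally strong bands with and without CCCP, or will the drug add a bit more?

Draw both lanes faint or blank. An anchored fusion can be plentiful yet give neither phosphorylation signal, probably because it reaches the membrane without engaging the TOM import complex. Delivery through TOM and an intact helix starting at Ile111 predict activity better than abundance does. You have kept that predicted helix, which packs against the C-terminal extension, but changed the route.

Add HSP60 presequence–PINK1(111–581), which should respond to depolarization and tells you whether the fragment itself works. Run it at matched expression beside your fusion, wild type and D384A, using vehicle or 10 µM CCCP for three hours. Check OPA1 cleavage for depolarization and basal PINK1 cleavage for import. Quantify mitochondrial PINK1, phospho-Ser228 and phospho-ubiquitin separately, dividing each by a mitochondrial loading control and then by the depolarized wild type value.

Label the sketch as a prediction. The evidence is narrow and labs differ, with some reporting Parkin recruitment by such fusions. High expression or feedback might explain that. If you do see bands, titrate expression and measure recruitment alongside them.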